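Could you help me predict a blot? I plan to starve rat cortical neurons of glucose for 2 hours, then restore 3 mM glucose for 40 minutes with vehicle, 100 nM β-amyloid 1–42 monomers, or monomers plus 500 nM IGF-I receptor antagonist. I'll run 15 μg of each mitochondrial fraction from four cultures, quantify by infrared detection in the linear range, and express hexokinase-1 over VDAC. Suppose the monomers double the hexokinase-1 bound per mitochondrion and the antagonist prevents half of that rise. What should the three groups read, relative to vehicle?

Your readout is hexokinase-1 per unit of VDAC, so the question is how faithfully that tracks hexokinase-1 per mitochondrion. The first thing I'd consider is the denominator. VDAC is also the docking site for hexokinase, but the two separate in SDS, so occupancy won't mask the VDAC band. Its abundance could change in principle, but it would have to double to hide your effect, and even a 20% shift in a long-lived membrane protein is unlikely in 40 minutes. Loading equal protein doesn't cancel the rise either, because hexokinase is a small part of the fraction, and the ratio corrects for differences in mitochondrial content.

The other consideration is that binding is reversible, so some enzyme could come off during fractionation. Hexokinase-1 normally stays well attached to neuronal mitochondria in cold, low-salt isolation buffer, and losing the same proportion from each sample would leave your fold changes intact. You would need treatment-dependent loss, or substantial cytosolic carryover, to distort them. Neither is likely with washed pellets prepared in the same way, and your linear detection takes care of compression from saturated bands.

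You should therefore read about 1.0 for vehicle, 2.0 for monomers and 1.5 for monomers plus antagonist. The antagonist removes half of the increase above baseline, which is 0.5 units, so that group sits 50% above vehicle and 25% below monomers alone.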